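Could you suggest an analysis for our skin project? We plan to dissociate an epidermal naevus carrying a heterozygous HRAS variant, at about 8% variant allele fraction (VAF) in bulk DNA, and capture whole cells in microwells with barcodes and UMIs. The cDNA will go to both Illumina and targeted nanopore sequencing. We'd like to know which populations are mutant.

Barcode matching plus consensus can overcall mutants severalfold in dysplastic cortex nuclei. That is untested in your system, so check for it. Genotype once with barcode-matched reads, and again requiring each UMI to appear in the Illumina HRAS data. Compare both mutant fractions with 2 × VAF × mean(1 − 0.5^n), where n is each genotyped cell's UMI count at the site, assuming equally expressed alleles. If either is several times higher, raise read and UMI thresholds. Identify mutant populations from the UMI-matched calls, leaving poorly covered ones undecided.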